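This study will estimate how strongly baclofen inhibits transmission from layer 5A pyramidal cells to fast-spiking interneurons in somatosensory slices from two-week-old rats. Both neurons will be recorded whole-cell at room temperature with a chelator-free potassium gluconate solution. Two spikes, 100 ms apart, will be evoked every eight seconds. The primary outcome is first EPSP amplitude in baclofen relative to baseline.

The baseline will begin 30 minutes after pyramidal break-in, which will be logged separately from interneuron break-in. Presynaptic dialysis appears to increase release at this connection, nearly doubling EPSPs, so a drug that halved transmission could look ineffective against an immediate baseline.

We will first verify the timing in untreated 50-minute recordings, averaging amplitudes in five-sweep bins and normalising to the final ten minutes. Growth accompanied by fewer failures and a lower paired-pulse ratio (mean EPSP2 / mean EPSP1) will be read as suggesting increased release. Layer 2/3 pairs cannot serve as these controls, because they remain stable.

Since postsynaptic changes can affect both indicators, and existing evidence on the source is sparse, we will also exchange partners. After at least 45 minutes, we will replace only the pyramidal cell or, in separate experiments, only the interneuron. The replacement that restarts growth will determine whose break-in sets the clock.

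Drug recordings must have 50–100 flat baseline sweeps and no more than a 15% change in access resistance. Inhibition will be calculated against this plateau, with early values reported separately.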